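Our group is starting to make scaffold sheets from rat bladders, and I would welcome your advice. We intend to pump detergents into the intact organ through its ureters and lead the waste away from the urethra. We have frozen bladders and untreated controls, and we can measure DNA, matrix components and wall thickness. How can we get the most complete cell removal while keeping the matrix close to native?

Since you need sheets, give up the intact organ and snip off the apex at the start. Urethral outflow lets the bladder inflate, which makes both of your outcomes worse. Roughly two to three times more DNA stays behind, while the wall thins and loses much of the collagen and glycosaminoglycan that free drainage preserves.

Use tissue held at −80°C for at least 24 hours and thawed at room temperature. Once the apex is off, attach both ureters with 26-gauge needles and pump at 3 ml/min. Liquid should run straight out of the cut. Any bulging means that the hole needs clearing or widening. Give 6 hours of 1% Triton X-100, 1 hour of deionized water and 2 hours of 1% SDS, followed by a 24-hour deionized water rinse.

Support for this recipe is narrow, so verify it against your controls with your planned assays and DAPI. Should nuclei remain, examine the outlet before adding detergent time. DNA above 50 ng/mg dry weight may call for nuclease, and an extract should pass cytotoxicity testing before seeding.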